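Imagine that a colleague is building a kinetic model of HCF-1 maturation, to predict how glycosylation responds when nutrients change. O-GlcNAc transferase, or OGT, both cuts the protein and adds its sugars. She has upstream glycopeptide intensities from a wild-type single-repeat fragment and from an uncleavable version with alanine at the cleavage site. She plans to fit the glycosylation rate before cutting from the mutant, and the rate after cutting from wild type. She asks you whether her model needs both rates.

She cannot decide from those two constructs, because her mutant is a poor stand-in for the precursor. The normal glutamate loosens the repeat's hold on cofactor-loaded OGT. Take it away and you get a tighter site that is never cut, which probably sequesters the enzyme. Upstream glycosylation falls, and her fit would turn that artifact into a boost from cleavage. Every nutrient prediction would inherit the error.

What she needs is a fragment that stays whole because OGT cannot dock at the repeat. First, she should retain glutamate 10 and replace threonines 17, 19, 21 and 22 with alanine. OGT still reaches the upstream region independently. Second, she should delete the repeat for confirmation, keeping her original mutant just to examine trapping.

Third, before ordering anything, she checks peptide coverage. Any lysines added to give usable tryptic peptides go into all constructs, and must leave cleavage and overall glycosylation unchanged. Fourth, she verifies that the mutants are uncut and measures OGT binding in UDP-GlcNAc. With UDP, or with no cofactor, she would miss the tighter grip.

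Fifth, she separates wild-type precursor from product and analyzes both beside the mutants by LC-MS/MS. Using one shared upstream peptide, she divides each glycoform's intensity by the sum over all forms, including the one without sugar.

Sixth, she chooses the model. If precursor, product, docking mutant and deletion look alike, these data give her no reason for a second rate. A decrease restricted to the cleavage-site mutant stays out of the fit. If docking mutant and deletion shift together, she must consider both lost cleavage and lost recruitment before adding a term.

Can she simply correct her old numbers? No, because the artifact's size is poorly established, and the evidence comes from lightly replicated work on overexpressed fragments. She needs her own replicates, and a separate check before extending the model to full-length HCF-1.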